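A pull-down from cells is meant to tell you whether two proteins bind. Delete the last residue of a tail recognised by the protein 14-3-3, and binding can seem to disappear. Yet a synthetic, phosphorylated version of the shortened tail binds only moderately less well. In cells, the deletion also impairs addition of the phosphate that binding requires.

So when a readout depends on two steps, one alteration can hurt both, and you will exaggerate the step that you had in mind. Now try this plan.

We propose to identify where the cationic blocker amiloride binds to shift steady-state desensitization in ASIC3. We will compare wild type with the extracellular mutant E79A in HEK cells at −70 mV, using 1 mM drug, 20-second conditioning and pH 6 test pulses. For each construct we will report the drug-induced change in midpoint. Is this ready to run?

Here too the readout needs two things. The drug must bind, and the channel must desensitize in a way that binding can influence. Desensitization is our counterpart of phosphorylation, and E79A moves its midpoint by at least half a unit with no drug present. You would see the shift disappear and announce an extracellular binding site that you hadn't demonstrated.

We can't bypass gating by synthesis, as the peptide chemist bypasses the kinase, but we can drive a charged drug from the pore. At +50 mV, block weakens and the shift shrinks to about 0.1 unit, while the slowing of desensitization persists. The shift therefore probably has a pore contribution.

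So add wild-type recordings at +50 mV, matching calcium and pipette solutions, and assess each effect separately. Report drug-free midpoints alongside the shifts. Then cross-check with the pore mutant G445C, coexpressed with wild type, which reduces the shift without moving the baseline.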